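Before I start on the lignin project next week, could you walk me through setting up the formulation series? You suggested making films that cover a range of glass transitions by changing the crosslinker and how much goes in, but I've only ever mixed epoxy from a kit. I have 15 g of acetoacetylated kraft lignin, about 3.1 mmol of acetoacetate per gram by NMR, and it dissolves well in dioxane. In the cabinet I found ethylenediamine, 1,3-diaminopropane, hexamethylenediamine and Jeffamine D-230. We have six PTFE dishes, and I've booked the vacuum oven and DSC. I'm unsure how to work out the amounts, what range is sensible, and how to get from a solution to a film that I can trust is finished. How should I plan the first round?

I'd make six 1.5 g films, leaving 6 g for repeats. Use hexamethylenediamine and D-230, each at 1.0, 1.2 and 1.5 NH2 groups per acetoacetate. The shorter diamines tend to gel before you can pour, and excess 1,3-diaminopropane may also tie up acetoacetates in small rings that don't crosslink. Expect D-230 to lower Tg. Higher loadings should too, unless the bake strips out the excess, in which case Tg will level off.

Unlike in epoxy, each NH2 reacts once. Each film contains 4.65 mmol of acetoacetate, so multiply that by the ratio and by half the diamine's molar mass. That gives 270, 324 and 405 mg of hexamethylenediamine, or 535, 642 and 802 mg of D-230.

Dissolve each portion of dried lignin in about 5 mL of peroxide-checked dioxane, stir in the amine dissolved in another 1 mL, and pour promptly into a level dish. Work in the hood with gloves, since dioxane is a suspected carcinogen and the amines are corrosive. Try a small vial first, and dilute further if it gels too quickly.

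Leave the dishes loosely covered for two days, then heat overnight at 60 °C, for two hours at 100 °C, and for four at 120 °C under vacuum. Early vacuum makes bubbles, and lignin films crack easily, so peel them warm.

A film is finished when another two hours of baking leaves its mass steady and its second-heat Tg within about 2 °C. Confirm crosslinking by soaking a weighed piece in dioxane for 24 hours and redrying, aiming for roughly 90% retained.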